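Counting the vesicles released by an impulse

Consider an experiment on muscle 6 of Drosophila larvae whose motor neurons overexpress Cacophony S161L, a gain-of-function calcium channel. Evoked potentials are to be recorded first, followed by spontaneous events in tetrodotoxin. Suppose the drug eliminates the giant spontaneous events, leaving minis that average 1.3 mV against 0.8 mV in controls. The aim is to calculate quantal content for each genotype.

Minis in these larvae can remain enlarged after the giant events disappear, possibly because some contain several vesicles. If single quanta are unchanged, dividing by this mean underestimates quantal content by about 40%. A workable, though unproven, alternative is to measure the quantum by stimulation. Record both genotypes without tetrodotoxin in 0.14 mM calcium, dropping to 0.1 mM if multiquantal responses persist, so that most stimuli fail. Find the first amplitude peak above the failures. If it is normal and below the mean mini, try it as the divisor at working calcium, correcting for nonlinear summation.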